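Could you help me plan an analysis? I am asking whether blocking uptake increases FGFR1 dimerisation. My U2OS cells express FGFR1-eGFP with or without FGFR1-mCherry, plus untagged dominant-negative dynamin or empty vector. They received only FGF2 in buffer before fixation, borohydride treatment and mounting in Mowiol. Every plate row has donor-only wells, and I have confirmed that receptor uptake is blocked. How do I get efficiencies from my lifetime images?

Use the standard calculation. Uptake experiments can mislead when a fluorescent inhibitor such as dynasore lingers in the mountant, adding short-lived emission that even a treated donor reference cannot reliably correct. You blocked dynamin with an untagged protein, so that source of light is absent.

Fit your decays as usual. For each row and condition, calculate E = 1 − τDA/τD, where τDA is the lifetime with acceptor and τD is the donor-only lifetime. Then compare dominant-negative and empty-vector efficiencies across independent transfections. You need no drug blanks or drug correction.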